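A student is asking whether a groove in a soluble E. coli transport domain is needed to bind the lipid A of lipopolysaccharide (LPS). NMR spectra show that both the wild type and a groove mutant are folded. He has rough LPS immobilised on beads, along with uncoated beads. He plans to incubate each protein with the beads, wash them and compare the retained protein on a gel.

**When does rough LPS give misleading negatives?** It can do so in solution NMR titrations, where poor dispersal leaves too little accessible ligand to move peaks. Smooth LPS is the better starting material there.

**Does that concern apply here?** It does not, because the beads present the LPS and nothing requires it to stay dispersed. NMR served only to check folding.

**How should he proceed?** He should run the pull-down with rough LPS as planned, using equal protein inputs and subtracting retention on uncoated beads. Reproducibly weaker retention of the mutant would implicate the groove.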